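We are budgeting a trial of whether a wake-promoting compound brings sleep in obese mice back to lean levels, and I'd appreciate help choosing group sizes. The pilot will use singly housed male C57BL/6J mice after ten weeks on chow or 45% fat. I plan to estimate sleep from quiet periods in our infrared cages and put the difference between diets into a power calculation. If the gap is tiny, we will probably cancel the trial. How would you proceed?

Change the pilot's sleep measurement to EEG/EMG before calculating anything. Obese mice of this kind sleep roughly one to two hours longer per day by EEG, and scoring quiet periods between beam breaks fails to recover that gap. This holds for the standard 40-second cutoff and for 20, 30 or 50 seconds. A near-zero difference would inflate your sample size or lead you to cancel, without showing that the groups sleep equally.

1. Assign pilot animals to the two diets at random, house them alike, and follow their body weights through recording.
2. Fit both groups with EEG/EMG electrodes, leaving time for recovery, habituation and a week of acclimation to single housing.
3. Record whole days at week ten. Add non-REM and REM sleep to obtain mean daily sleep for each mouse.
4. Calculate the obese-minus-lean difference and the standard deviation between animals within groups, s. The difference tells you how much sleep the compound would have to remove for full normalization.
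5. Choose the smallest reduction worth detecting, d, in the same units. If partial normalization would matter to you, make d the corresponding fraction of the difference.
6. For a two-sided comparison at the 5% level with 80% power, use approximately n = 16 × s² / d² mice per group. Round up and add an allowance for lost implants.
7. Collect movement as a separate outcome, with three days of beam breaks in 10-second bins. Report locomotor activity per two hours, per lighting phase and per 24 hours. Higher counts after dosing would show more movement, which is a different claim from normalized sleep.
8. Design the main trial with obese treated, obese vehicle and chow-fed vehicle groups in the same housing.

Put EEG/EMG in the budget for both stages, and take the group size and the decision to proceed from the pilot's EEG totals.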